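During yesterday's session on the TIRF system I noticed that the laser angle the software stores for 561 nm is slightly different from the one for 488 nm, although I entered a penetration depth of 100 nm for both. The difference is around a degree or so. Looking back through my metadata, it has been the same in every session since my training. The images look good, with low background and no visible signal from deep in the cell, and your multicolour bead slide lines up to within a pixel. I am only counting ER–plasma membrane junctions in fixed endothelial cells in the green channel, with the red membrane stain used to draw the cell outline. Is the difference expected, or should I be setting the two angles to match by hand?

The difference is expected, so leave the angles as the software sets them. Penetration depth depends on both wavelength and incidence angle. At the same angle, the 561 nm field would reach about 15% deeper than the 488 nm field, so the software moves it further beyond the critical angle to give 100 nm for both.

- Matching the angles by hand would make the depths unequal.
- Your junction counts depend on consistent green illumination, so keep the 488 nm depth, power and exposure the same across conditions.
- In your methods, report 100 nm as the nominal depth, since it is calculated from an assumed sample refractive index.

Your low background and lack of deep signal are what good TIRF should give, and you can carry on counting.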